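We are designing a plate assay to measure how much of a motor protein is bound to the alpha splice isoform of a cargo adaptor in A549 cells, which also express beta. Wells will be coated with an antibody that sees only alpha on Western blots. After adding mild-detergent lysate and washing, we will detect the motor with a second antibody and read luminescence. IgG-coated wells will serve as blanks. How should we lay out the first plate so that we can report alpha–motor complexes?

The usual approach is to subtract the IgG wells and call the remainder alpha-bound motor, but that leaves in any motor carried by beta if your coating antibody captures it. Each well is a small immunoprecipitation, with binding conditions unlike a blot's. In bead pulldowns from HeLa CHAPS lysates, one blot-selective anti-PKM2 antibody recovers PKM1 and IP3 receptors with no PKM2 present. Your antibody and format differ, so take that as a reason to check on the first plate.

1. Obtain cells in which alpha is knocked out and beta is retained. This is the essential addition, because it shows what the wells collect without alpha.
2. Prepare knockout and wild-type lysates in the same buffer at equal protein concentration.
3. Apply each to antibody wells and to wells coated with an equal amount of IgG. Incubate and wash all four sets identically, then read the motor signal.
4. Elute parallel wells, pooling as needed, and blot for alpha, beta and motor with selective antibodies. Use duplicate membranes if the isoforms run together. Beta in wild-type wells alone is ambiguous, since it could be bound to alpha.
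5. Blot both starting lysates for the same three proteins. Keep the beta test in step 4 even if these lanes show none, because capture can enrich it. Note any rise in beta after knockout, which may exaggerate cross-capture.
6. Compare each lysate's motor signal with its own IgG wells.

A knockout signal that stays above IgG leaves the isoform undetermined, although alpha may still bind the motor. Your first move then would be to try another coating antibody validated by capture from knockout lysate.

Label the readout "alpha–motor complex" only once the signal falls to the IgG level in knockout lysate that still contains the motor.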